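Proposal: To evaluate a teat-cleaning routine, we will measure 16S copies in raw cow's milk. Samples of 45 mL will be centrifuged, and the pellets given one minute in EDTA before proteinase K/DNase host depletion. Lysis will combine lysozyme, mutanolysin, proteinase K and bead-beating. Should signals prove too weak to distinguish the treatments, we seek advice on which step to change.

Review: Incomplete lysis is the usual suspect, but your combination of enzymes and beads already addresses it. I would examine the decision to sediment everything before dissolving the unwanted part. A short treatment may fail to reverse that packing, leaving material behind to burden subsequent reactions.

Here casein clots around the bacteria, and the remainder probably reduces the effectiveness of proteinase K during depletion. Both treatment groups would be pushed toward background, and a useful cleaning routine could appear to do nothing.

Make EDTA addition the first operation, preferably from the outset. This prevents the clot and gives about three- to fourfold more signal than pellet treatment, however adequate the latter's dose appears. Add 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE to each sample, then spin for 20 minutes at 13,000 × g and 4 °C. Judge the improvement by qPCR against blanks, and apply the same order to both groups throughout.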